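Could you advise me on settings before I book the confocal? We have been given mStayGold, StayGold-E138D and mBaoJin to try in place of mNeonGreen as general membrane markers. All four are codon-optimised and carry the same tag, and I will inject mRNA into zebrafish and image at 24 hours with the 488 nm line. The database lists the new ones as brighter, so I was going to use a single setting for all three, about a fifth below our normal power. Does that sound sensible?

I would drop the shared setting, because that cut would leave E138D with only about 40% of your normal signal. The database describes purified molecules, whereas your image also depends on how much working protein the embryo contains. Trimming the advertised gain for safety can still leave you twofold short on power.

Begin with your normal power for mStayGold, which is roughly level with mNeonGreen in such embryos, and twice that for E138D, which gives about half the signal. Expect mBaoJin to need an increase too. You are switching for photostability, so don't starve the dimmer ones of light.

Those figures rest on a single microscope, so check them on yours. Mix about 40 pg of each mRNA with 40 pg of identically tagged mScarlet3 mRNA to correct for uneven injections. At fixed settings, take three fields from about 20 embryos per construct, subtract laser-off backgrounds, and average green/red within embryos. Divide each candidate's mean by mNeonGreen's, then divide your normal power by that number. This holds below saturation. Finally, confirm that the images look as they used to.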